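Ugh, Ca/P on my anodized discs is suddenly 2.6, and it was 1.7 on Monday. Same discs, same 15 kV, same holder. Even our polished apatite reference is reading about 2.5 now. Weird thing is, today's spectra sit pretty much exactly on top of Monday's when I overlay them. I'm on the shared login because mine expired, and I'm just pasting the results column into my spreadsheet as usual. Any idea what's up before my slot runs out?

The shared login is almost certainly reporting weight percent instead of atomic percent. Hydroxyapatite has a Ca/P of 1.67 by atoms but 2.16 by weight, and matching spectra put the change in the processing. However, that only takes 1.7 to 2.2, so reaching 2.6 suggests a second setting differs too.

1. Check the column heading and switch to atomic percent. If units were the only problem, the reference will return to about 1.67. If it reads about 1.9, keep going.
2. Compare the element list and coating correction with Monday's. Gold, platinum and zirconium overlap phosphorus, so including one can take counts from it.
3. Check that the standards and matrix correction match, and that you aren't copying an oxide or apparent concentration column, or pasting rows in a different order.

The quickest test is to reprocess Monday's reference spectrum under this login. If it gives about 2.5, match the settings to Monday's report until you recover the original value.

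If time is short, keep collecting and save the raw spectra, including the reference. Your data are fine, and you can requantify afterwards.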